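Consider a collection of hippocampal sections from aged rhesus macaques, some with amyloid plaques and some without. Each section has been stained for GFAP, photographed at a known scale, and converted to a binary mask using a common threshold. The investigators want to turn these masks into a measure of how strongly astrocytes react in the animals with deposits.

A plaque-bearing section can contain two opposing changes: astrocytes near deposits form GFAP-rich clusters, while distant ones may lose GFAP.

Let R be region area, C the positive area in clusters, and S the remaining, scattered positive area. Total coverage is then 100 × (C + S) / R. For a given R, it falls whenever S shrinks by more than C grows, however striking the clusters look. We therefore need C separately.

Clustered cells merge into large objects in a mask, so size provides an estimate. Discard objects below a cutoff, and the remainder gives clustered coverage, 100 × C / R. The mouse starting value is 1400 µm². Tune it on pilot macaque images to exclude most solitary astrocytes, then hold it constant.

Because the balance between C and S varies with anatomy, calculate both percentages by subregion, summing areas across each animal's sections before dividing. A rise in the clustered value without a rise in the total points to focal astrogliosis.

The loss of S is an inconsistent finding even in mice. Test it here by comparing total minus clustered coverage between groups.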